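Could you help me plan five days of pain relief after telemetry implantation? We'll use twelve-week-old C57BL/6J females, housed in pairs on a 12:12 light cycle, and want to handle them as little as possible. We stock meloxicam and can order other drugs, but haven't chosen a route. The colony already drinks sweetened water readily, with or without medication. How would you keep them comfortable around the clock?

The usual objection to hands-off dosing is taste, which your colony's willingness to drink settles. Consider, though, that you'd be asking an intermittent behaviour to meet a continuous need. That works only if the drug lasts through the pauses.

Mice do most of their drinking at night, and they clear half their meloxicam about every 2.3 hours. Six hours without intake leaves 16%, and twelve leaves 3%. Bottle weights could therefore reassure you while the mice spent their afternoons below the estimated therapeutic range, possibly in pain.

Keep meloxicam out of the bottles, even though you'll find 20 mg/kg/day recommended. Besides leaving those gaps, five days of it can inflame the stomach and intestine, with females especially liable to weight loss and even peritonitis. Daily injections won't give continuous cover either, since 5 mg/kg lasts only about six hours.

With your veterinarian, arrange separate cover for surgery and early recovery, then consider carprofen, which has better evidence of stable levels in water. Confirm that it relieves pain after this operation. If the regimen is untested, first check dawn and dusk plasma, early and late in treatment, along with gut histology.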